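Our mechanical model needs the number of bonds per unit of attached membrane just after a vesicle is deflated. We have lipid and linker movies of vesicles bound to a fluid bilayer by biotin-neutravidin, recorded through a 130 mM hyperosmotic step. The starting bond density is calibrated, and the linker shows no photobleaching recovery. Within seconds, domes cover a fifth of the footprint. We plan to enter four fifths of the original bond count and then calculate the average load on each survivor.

The bonds are anchored in lipids at both ends, so they can slide when pulled. Failure to recover after bleaching excludes only appreciable thermal mixing. Stretching under a dome drives bonds much more strongly into the flat regions, so dome coverage cannot be counted as bond loss.

Derive the inputs from the signal instead. Background-subtracted, bleach-corrected linker intensity, integrated over the adhered area, gives a total S proportional to bond number. With starting density c₀, area A₀ and signal S₀, the current count is N = c₀A₀S/S₀.

Next, match the dark linker holes to lipid domes, including the small peripheral ones typical of crowded contacts. Subtract their area from the current footprint to obtain A. Density is then c = N/A, and a total load F gives a mean of F/N per bond.

If S stays constant, c = c₀A₀/A, which may remain near c₀ because the footprint expands. Discarding a fifth of the bonds would then overstate their load by a quarter.

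Measure S for each vesicle, since conservation is not widely verified, and use early frames, since bonds may break over minutes.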